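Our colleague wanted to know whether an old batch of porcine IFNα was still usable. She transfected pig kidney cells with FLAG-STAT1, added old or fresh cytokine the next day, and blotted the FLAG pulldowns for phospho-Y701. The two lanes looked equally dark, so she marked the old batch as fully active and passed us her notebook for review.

The conclusion is premature. Overexpressed STAT1 can acquire Y701 phosphate without interferon signaling, so even inactive cytokine might give that band. Some systems stay quiet until stimulated, and the limited evidence does not explain why labs differ. She should run parental and IFNAR1-knockout cells, each with and without cytokine, and compare phospho-Y701 divided by total STAT1. Only treated parental cells should show a rise. A band persisting in knockouts cannot be blamed on transfection-induced type I interferon. For judging the batches, endogenous STAT1 in untransfected cells is the safer readout.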